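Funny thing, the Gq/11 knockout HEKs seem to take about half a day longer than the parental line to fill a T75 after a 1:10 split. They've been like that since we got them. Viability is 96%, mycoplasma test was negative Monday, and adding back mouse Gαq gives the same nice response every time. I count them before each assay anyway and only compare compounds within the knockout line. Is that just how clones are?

Yes, that's well within normal clonal variation, and nothing you describe suggests a problem. A 1:10 split takes a little over three doublings to refill the flask, so an extra half day works out to only three or four hours per doubling. Lines grown from a single cell often differ from their parent by that much. Losing Gq/11 could contribute too, but you couldn't separate that from a clonal effect without more work, and your experiments don't depend on knowing.

The growth rate has been stable since they arrived, they're healthy and mycoplasma negative, and the Gαq rescue is reproducible. Since you count before plating and compare compounds within the same line, the difference from the parental cells doesn't bias your results.

Carry on as you are. If you'd like both lines ready on the same day, split the knockouts at about 1:7 when you split the parentals at 1:10.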